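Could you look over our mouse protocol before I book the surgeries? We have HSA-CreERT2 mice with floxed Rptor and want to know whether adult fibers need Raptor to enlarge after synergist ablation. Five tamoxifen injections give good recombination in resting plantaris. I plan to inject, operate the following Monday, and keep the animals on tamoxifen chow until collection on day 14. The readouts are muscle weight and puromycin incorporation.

Drop the chow and delay surgery. Overload activates satellite cells, whose progeny turn on the HSA promoter as they differentiate. Tamoxifen then appears to delete the gene in them too, probably before fusion. Impaired fusion can itself cut growth by over half and blunt protein synthesis, mimicking a requirement in existing fibers.

1. Inject on days −18 to −14, operate on day 0, and give nothing further. This washout is precautionary, so extend it if Raptor protein lingers.
2. Verify deletion in unoperated plantaris.
3. Measure Rptor RNA restored by fusion, using in situ hybridization against the deleted region. Estimate the unrecombined fraction of myonuclei as 1 − e × N0/N1, where e is initial recombination efficiency and N0 and N1 are nuclei per fiber in sham and overloaded muscle. Normal growth with substantial re-expression is inconclusive.
4. Score fiber cross-sectional area, because weight can rise without hypertrophy.

The evidence for progenitor deletion is indirect and labs disagree, so test sorted myogenic cells, including differentiating ones, on days 3–7. Lengthen the washout if you find tamoxifen-dependent recombination.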